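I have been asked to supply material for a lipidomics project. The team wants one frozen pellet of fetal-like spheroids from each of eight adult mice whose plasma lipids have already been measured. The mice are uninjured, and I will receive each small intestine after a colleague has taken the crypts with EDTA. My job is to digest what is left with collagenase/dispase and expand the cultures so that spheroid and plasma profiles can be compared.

I cannot replace any of these animals, so establishment is my main concern. If I embed the digests directly, as I would crypts, I should expect lines from only a third or so. These cells establish far more reliably when they attach on top of gel before being enclosed. Putting an underlay beneath a dome would not help me there, because the cells would still be suspended in gel.

I will therefore preset 150–200 µL Matrigel in 24-well plates and pipette on the washed cells in 250 µL liquid EGF/Noggin/R-spondin medium. They get a full hour in the incubator. Then I will ease off the medium, add 100–150 µL Matrigel, let it harden, and give 500 µL of the same medium plus 10 µM Y-27632. After 48 hours I will use basal Advanced DMEM/F12, since continued growth factors tend to leave the spheroids dark and shrunken.

Later passages can go into ordinary domes, which also sheds the mesenchyme before harvest. As this approach rests on one laboratory's experience, I will rehearse both formats on spare tissue.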